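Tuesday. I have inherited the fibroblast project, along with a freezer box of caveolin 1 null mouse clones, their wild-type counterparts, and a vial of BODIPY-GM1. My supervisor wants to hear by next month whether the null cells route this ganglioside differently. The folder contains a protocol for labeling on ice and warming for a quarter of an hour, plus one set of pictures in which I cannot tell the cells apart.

Those pictures would probably match either way, since caveolae are slow and missorting takes hours of excess lipid to show. Merely chasing longer would supply no more lipid. I'll leave 5 µM albumin-complexed probe on for 3 hours at 37 °C, wash, chase for 1 hour, and image live with LysoTracker. I'm looking for lysosomal puncta in the nulls and a perinuclear pool in wild type. The short protocol becomes my control, where they should agree. Findings elsewhere are mixed, so I'll verify this across several clones before believing it.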